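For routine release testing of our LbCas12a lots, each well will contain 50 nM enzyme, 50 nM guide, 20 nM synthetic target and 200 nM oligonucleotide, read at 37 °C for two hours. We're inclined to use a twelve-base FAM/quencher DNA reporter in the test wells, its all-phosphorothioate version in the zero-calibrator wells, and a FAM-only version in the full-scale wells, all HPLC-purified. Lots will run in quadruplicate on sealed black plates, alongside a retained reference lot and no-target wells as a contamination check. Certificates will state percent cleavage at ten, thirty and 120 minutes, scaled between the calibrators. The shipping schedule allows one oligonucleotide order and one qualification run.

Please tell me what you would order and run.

The phosphorothioate zero is the part I would question first. It sits with fully activated Cas12a for two hours, and sulfur substitution slows nuclease attack without guaranteeing protection, although labs report mixed results on whether Cas12a cuts a fully substituted reporter. Ordinary synthesis gives mixed stereoisomers at every linkage, some more susceptible than others, and HPLC purification won't remove that mixture. One cut separates dye from quencher, so the zero risks climbing with time and with the activity of the lot. I can't say how far, but the altered backbone may also change its starting fluorescence, and there is no second order to fall back on.

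The FAM-only calibrator troubles me much less. Cutting it leaves the dye fluorescent, and with no guanine nearby its brightness should change little. Sealing handles evaporation, and the no-target wells should expose contaminating nuclease, although that job makes them unsuitable as the zero.

The other substantial risk is saturation. With up to 20 nM active enzyme and 200 nM reporter, ten turnovers exhaust the substrate. The reaction could well be nearly finished by ten minutes. Enzyme also exceeds target, so a half-active lot could still form 20 nM complex and match the reference.

I would order the ordinary twelve-base reporter and its FAM-only counterpart, with sufficient guide and target, and omit the phosphorothioate. Make the zero from that same reporter in the full mixture, with storage buffer replacing enzyme, and scale against calibrators read at each time point. On the qualification plate, also run the reference enzyme in twofold dilutions from 50 nM to about 0.1 nM, in quadruplicate, holding everything else constant and keeping the no-target wells at 50 nM. Adopt for release an enzyme concentration below the target concentration that gives roughly half cleavage at thirty minutes and is clearly distinguishable from the next dilution.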